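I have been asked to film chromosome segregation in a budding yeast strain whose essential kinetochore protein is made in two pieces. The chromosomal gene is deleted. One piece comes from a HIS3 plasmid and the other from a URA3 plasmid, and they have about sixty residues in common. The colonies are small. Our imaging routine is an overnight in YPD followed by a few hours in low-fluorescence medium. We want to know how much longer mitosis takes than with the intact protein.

A rushed movie could make the delay look too short. Survival demands only a working protein, so recombination through the shared stretch could rebuild the gene, and those faster cells could spread in one YPD night. I will leave histidine and uracil out of every plate, starter and imaging culture, including the overnight, and accept the wait. That probably removes recombinants that drop a plasmid. Since some could keep both, I will blot each imaged culture for both pieces beside an intact control and reject any containing full-length protein.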